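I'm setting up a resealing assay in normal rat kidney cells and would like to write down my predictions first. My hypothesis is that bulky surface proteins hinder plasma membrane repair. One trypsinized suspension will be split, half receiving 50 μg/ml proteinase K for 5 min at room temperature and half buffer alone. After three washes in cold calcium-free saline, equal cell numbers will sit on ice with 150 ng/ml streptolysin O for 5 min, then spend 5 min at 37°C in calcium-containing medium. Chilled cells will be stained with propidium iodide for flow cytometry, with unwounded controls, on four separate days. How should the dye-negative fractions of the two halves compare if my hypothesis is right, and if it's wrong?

I picture myself as one of these cells. Trypsin has already clipped some of my surface proteins, and proteinase K, being much less selective, now removes more. The earlier trimming could narrow the difference from my buffer-treated neighbours, but many proteins survive trypsin, so a contrast should remain. Five minutes of digestion should leave my bilayer intact, which the unwounded controls will check.

Next I am washed three times in the cold. Could enough protease follow me to destroy the toxin? At roughly fiftyfold dilution per wash, less than 1 ng/ml remains, acting for five minutes on ice. That is very unlikely to matter. Meanwhile, the cold stalls my membrane traffic, so I stay shaved.

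Now streptolysin O arrives. If shaving had removed its binding sites, I might escape wounding and pass for a good repairer. But its essential receptor is cholesterol, which proteinase K cannot remove. Glycans may assist binding, yet my glycolipids remain, and clearing protein should, if anything, make my cholesterol easier to reach. A loss of binding large enough to mimic better repair seems unlikely. A wounded aliquot of each half warmed without calcium would confirm this, as both should stain to a similarly high degree.

On warming, my pores open, calcium enters, and I begin removing the damage within seconds to minutes. Five minutes is enough to reseal but too short to rebuild my coat. Chilling then largely holds me in that state, and propidium iodide enters if I am still open.

So if the hypothesis is right, I expect a larger dye-negative fraction in the proteinase K half, provided the buffer half leaves room for improvement. If it is wrong, I expect similar fractions, or a smaller one after proteinase K if surface proteins help repair or shield against toxin. Unwounded cells from both halves should stay almost entirely dye-negative.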